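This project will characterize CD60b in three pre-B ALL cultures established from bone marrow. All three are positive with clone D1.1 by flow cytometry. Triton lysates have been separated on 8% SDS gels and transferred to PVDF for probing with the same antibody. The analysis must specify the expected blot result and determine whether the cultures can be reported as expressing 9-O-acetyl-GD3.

Signal arises wherever D1.1 finds a suitable glycan, including on proteins, whose 9-O-acetyl sialic acids can persist through electrophoresis and transfer. We therefore expect numerous bands, including one around 100 kDa attributed to sialylated nucleolin and another around 75 kDa. Because that attribution is indirect for D1.1, we will immunoprecipitate nucleolin and probe it with this clone. Flow results will be reported as antibody reactivity with an unknown protein share. We will claim the ganglioside only after detecting it by thin-layer immuno-overlay of lipids prepared without alkali.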